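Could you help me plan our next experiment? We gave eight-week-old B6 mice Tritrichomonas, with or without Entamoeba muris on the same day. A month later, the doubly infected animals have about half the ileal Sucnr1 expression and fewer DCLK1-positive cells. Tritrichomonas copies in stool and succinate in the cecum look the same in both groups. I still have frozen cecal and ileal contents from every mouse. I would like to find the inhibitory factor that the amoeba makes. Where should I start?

Data like yours can arise when a competitor reduces the Tritrichomonas population in the cecum while the amount shed stays about the same. Ileal tuft transcripts track the cecal population. Succinate follows burden only loosely and can remain high, so neither of your measurements establishes equal colonization.

Before looking for an inhibitor, I would do the following.

1. Thaw about 150 mg of cecal contents per mouse. Bead-beat, heat at 95°C for five minutes, bead-beat again and purify the DNA. Leave the ileal contents, where qPCR often fails or scatters widely.
2. Quantify both protists by ribosomal DNA qPCR, using amplicon standards from 10⁷ copies downward.
3. Graph Sucnr1 against cecal copies and, separately, stool copies. Then model it on cecal burden, group and sex.

If co-infected mice have fewer cecal copies and both groups share a line, write that the weaker response was associated with lower cecal burden. If they respond less at matching burdens, another mechanism is worth pursuing. The evidence here is thin and correlational, so suppression remains possible either way. For now, claim only a weaker response despite similar shedding.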